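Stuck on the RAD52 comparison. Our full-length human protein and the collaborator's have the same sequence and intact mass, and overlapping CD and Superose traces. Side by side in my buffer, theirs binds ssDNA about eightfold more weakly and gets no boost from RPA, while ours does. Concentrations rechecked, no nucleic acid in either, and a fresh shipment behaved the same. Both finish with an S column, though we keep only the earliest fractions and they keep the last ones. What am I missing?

My best bet is that you're keeping different ring forms. Full-length human RAD52 can form both open and closed rings, which cation exchange can separate. The open form elutes earlier, while the closed form tends to bind ssDNA more weakly and get no boost from RPA. Both have the same subunit mass and fold, and are similar enough in size that CD and Superose could easily miss the difference. Not every lab sees both forms, so confirm this in your own preps.

I'd test it in this order:

1. Run one prep, taken before your usual pooling, over a high-resolution S column such as Resource S in 25 mM HEPES pH 7.0 with reductant. Use a 0.2 to 0.6 M NaCl gradient over 30 to 40 column volumes, and keep small fractions throughout. Exchange early, middle and late fractions into the same buffer, then compare ssDNA binding and RPA stimulation at equal concentration. If your late fractions behave like their protein, pooling explains it. Ask them for their early fractions as the reciprocal test.
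2. Look at both pools by negative-stain EM with 2D classification, or cryo-EM if that is ambiguous. You're looking for gapped rings of ten or fewer subunits versus complete ones of eleven. Native MS or mass photometry can help with subunit number, but won't directly show whether a ring is open.
3. Rerun each pool on the S column after a day or two. This tells you whether the forms are stable or interconvert, and therefore how carefully you need to control storage.

If activity doesn't track with elution position, the next suspect is a partly inactive prep caused by something earlier in their purification or by freezing. Titrate both proteins against ssDNA held well above the Kd to compare active fractions, then purify their pellet with your protocol. A lower active fraction alone would explain the weaker binding more easily than the lost RPA response.

Neither prep need be faulty. Agree on pooling by conductivity and peak shape, since fraction numbers won't transfer between systems, and treat the two pools as separate reagents. For a cleaner split, hold the salt where the first peak elutes (about 0.28 M for untagged wild type) for five column volumes, then resume. Do the same for any mutants and compare open with open, because a shift in the proportion of open rings could masquerade as a direct functional defect.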